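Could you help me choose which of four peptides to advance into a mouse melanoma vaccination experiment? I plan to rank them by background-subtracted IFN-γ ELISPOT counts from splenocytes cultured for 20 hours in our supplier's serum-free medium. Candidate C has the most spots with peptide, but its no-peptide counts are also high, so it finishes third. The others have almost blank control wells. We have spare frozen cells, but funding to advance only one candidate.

Hold the ranking until you know whether C primed cells that respond to the medium. Serum-free products can contain proteins that stimulate one immunization group alone. If the same cells also recognize C, subtraction removes real responders and could cost you your best candidate. No standard correction repairs that.

1. Supplement RPMI with 2 mM glutamine, 0.1 mM nonessential amino acids, and normal pyruvate and penicillin-streptomycin. Leave out serum, albumin and substitutes.
2. Thaw samples from all four groups and run each in both RPMI and the supplier's medium, diluting peptides accordingly.
3. Culture 400,000 cells per well for at most 24 hours, alone or with 20 µg/mL matching or irrelevant peptide.
4. Calculate matching-peptide minus no-peptide spots per mouse in each medium.

If C's background recurs in the supplier's medium but clears in RPMI with recall intact, rank all four using RPMI data. If recall vanishes too, check viability and a positive control first. If background stays in both, present it beside the ranking as unresolved. This artifact is only thinly documented, so let the rerun decide.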